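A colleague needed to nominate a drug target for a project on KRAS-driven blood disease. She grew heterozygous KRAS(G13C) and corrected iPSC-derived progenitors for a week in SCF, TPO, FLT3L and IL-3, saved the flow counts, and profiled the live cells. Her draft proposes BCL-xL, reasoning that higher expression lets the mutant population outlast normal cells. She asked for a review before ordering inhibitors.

The nomination assumes a survival advantage that may be absent in this medium. These mutants die less and cycle more than wild type in SCF plus FLT3L. With IL-3 they yield fewer cells, and in the full cocktail they cycle less and tend to die more. BCL-xL can be raised even then. A profile of live cells omits everything that died, so she must first establish where the mutant actually wins.

1. She should sort lineage-negative CD34+CD43+ cells and seed equal numbers, so that poorer progenitor production by the mutant is not mistaken for poorer growth.
2. She should test cytokines singly and in combination for seven days without serum. The essential arms are SCF plus FLT3L, the same with IL-3, and her original cocktail.
3. She should add counting beads and calculate cells = viable events × beads added / bead events. The deciding question is whether mutant yield divided by wild-type yield drops below one with IL-3. No general effect size is established, so her estimate must come from independent differentiations.
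4. She should assay EdU incorporation and death separately in lean and rich media, keeping dying cells in the Annexin V/7-AAD and sub-G1 analyses. These readouts should account for the counts.
5. She should compare expression after culture and within each donor. Freshly sorted genotypes look almost alike, and donor background dominates clustering.
6. She should then choose the inhibitor assay medium. Lean medium exposes the advantage she hopes to block, but low viability may make it noisy. Rich medium supports screening, provided each genotype is normalized to its own vehicle control.

BCL-xL remains a candidate, but expression alone cannot justify her claim. The reversal rests on one allele and few donors, and findings elsewhere are mixed, so she should verify it in her own lines before rewriting the proposal.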